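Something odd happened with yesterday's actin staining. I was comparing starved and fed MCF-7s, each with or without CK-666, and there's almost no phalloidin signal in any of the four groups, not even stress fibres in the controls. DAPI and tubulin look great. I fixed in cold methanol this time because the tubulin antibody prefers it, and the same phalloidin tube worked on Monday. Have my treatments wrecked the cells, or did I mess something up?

It's almost certainly the methanol. It disrupts the native F-actin structure that phalloidin binds, while leaving tubulin and DNA staining intact. Your untreated controls failed too and the tube worked on Monday, so nothing here suggests that the treatments wrecked your cells.

Next time, fix in 4% methanol-free formaldehyde for 10 to 15 minutes, prewarmed to 37°C. PBS will do, but a cytoskeleton buffer such as PHEM preserves both networks better. Avoid cold rinses, which depolymerise microtubules, and go straight from treatment medium into fixative, because CK-666 washes out quickly. Permeabilise with 0.1% Triton X-100 for 5 minutes, block in 3% BSA for 30 minutes, and apply the tubulin primary as usual. Add phalloidin at Monday's dilution along with the secondary.

Many tubulin antibodies work well this way, so try one spare coverslip before repeating all four groups. If yours doesn't, clone DM1A works well after formaldehyde. If the microtubules stain but look broken, add 0.1% glutaraldehyde to the fixative and quench afterwards with fresh 1 mg/ml sodium borohydride. You can also run duplicate coverslips, with methanol for tubulin and formaldehyde for actin, if you don't need both in the same cell. Don't follow formaldehyde with a methanol step, as that can still spoil phalloidin binding.

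Yesterday's samples remain usable for tubulin. Refixing won't restore phalloidin binding, but if you have unmounted spares or can soak the coverslips off, try a methanol-compatible beta-actin antibody, raised in a different species from your tubulin antibody. Expect more diffuse background, since it also detects monomeric actin.

When you repeat it, judge the stain by the cortex and cell junctions in your fed controls, because MCF-7s often have only modest stress fibres, particularly after starvation.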